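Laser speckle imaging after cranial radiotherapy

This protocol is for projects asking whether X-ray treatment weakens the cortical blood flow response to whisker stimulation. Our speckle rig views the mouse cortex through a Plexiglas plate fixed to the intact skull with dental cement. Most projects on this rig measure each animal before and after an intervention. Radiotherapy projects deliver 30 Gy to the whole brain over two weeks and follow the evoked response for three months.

For these projects, finish irradiation before fitting the plate, and use a separate unirradiated cohort as the reference. A clinical X-ray course can degrade the optics of an implanted Plexiglas and cement window. Added scatter can alter speckle contrast, which the software reports as altered flow. A baseline predates the damage and sham windows never receive the dose, so neither corrects for it.

1. Randomize mice of the same age to X-rays or sham anesthesia. With no pretreatment recording, the comparison depends on the groups being alike.
2. Give 3 Gy on each of ten weekdays with nothing attached to the skull. This is the step that matters most, because it leaves every window unexposed. Count the last fraction as day 0.
3. Fit plates in both groups around days 7–14, provided the scalp and body weight are fit for surgery. This timing is a practical choice and has not been validated.
4. Allow recovery, then spend a week on head fixation training to reduce stress and movement.
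5. Record both groups near days 28, 56, and 84. Animals and windows both age, so each visit needs its own controls.
6. Log raw reflected intensity and vessel sharpness at fixed settings every time, because a processed flow map can conceal a poor window.
7. Compare evoked responses between groups at each visit, since the shams now supply the normal value.

If your mice have already been treated with plates on, repeat the work in this order before claiming vascular injury. Their deficit could be optical, biological, or both.

Evidence for the window damage is thin, and its size, mechanism, and dose threshold are unknown. It may not apply to glass, lower doses, or fields that miss the implant. Anyone who needs paired measurements must first show that exposed and sham windows stay optically equivalent in living mice for the entire follow-up.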